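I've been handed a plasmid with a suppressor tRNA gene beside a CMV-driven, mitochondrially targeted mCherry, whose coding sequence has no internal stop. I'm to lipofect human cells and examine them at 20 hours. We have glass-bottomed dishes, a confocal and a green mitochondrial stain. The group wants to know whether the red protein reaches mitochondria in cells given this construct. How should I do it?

Two polymerases will be working side by side on one DNA, and linked genes can interfere, possibly through where the plasmid lodges in the nucleus. A strong Pol II cassette can shrink the fraction of cells with suppressor activity severalfold, to under 2%, while the marker looks normal.

That may well happen in my dishes, but it only misleads if the answer depends on tRNA output. This mCherry is made without readthrough, and I'm only asking where it goes.

I'll therefore use the plasmid as supplied. At 20 hours I'll stain the live cells, image red and green sequentially, and check for overlap across several fields.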